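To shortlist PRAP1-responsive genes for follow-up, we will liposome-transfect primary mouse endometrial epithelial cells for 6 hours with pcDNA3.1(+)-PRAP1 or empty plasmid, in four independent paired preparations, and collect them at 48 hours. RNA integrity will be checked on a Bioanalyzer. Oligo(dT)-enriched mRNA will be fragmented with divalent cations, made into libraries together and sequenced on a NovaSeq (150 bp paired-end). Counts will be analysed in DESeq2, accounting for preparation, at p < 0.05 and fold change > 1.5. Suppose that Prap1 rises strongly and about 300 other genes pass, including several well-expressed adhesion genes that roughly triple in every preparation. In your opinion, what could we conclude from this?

The least inert part of your procedure is the transfection. Cationic lipid stresses primary epithelium, and plasmid DNA triggers innate sensing, either of which can alter adhesion genes. However, both arms receive the same lipid and backbone. Given comparable DNA doses and plasmid quality, those effects should largely cancel. A residual imbalance large enough to triple these genes would probably also show as a prominent interferon or inflammatory signature.

Only the PRAP1 arm makes an extra secreted protein, so secretory stress is another possibility. PRAP1 is small and normally made by this epithelium, which makes that a less likely explanation. You can check Hspa5, Ddit3 and spliced Xbp1 in the same data.

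Oligo(dT) selection favours 3′ ends in degraded RNA, while fragmentation and amplification add sequence biases. These would have to differ threefold between arms, for the same genes, in all four pairs. With intact RNA and libraries made together, that is implausible, and Prap1 is unlikely to take enough reads to upset DESeq2 normalization. Counting noise matters mainly near your cutoff: if the p-values are unadjusted, an appreciable share of the 300 could be chance hits.

You could conclude that PRAP1 overexpression changes transcript levels in these cultures, and that the consistently tripled adhesion genes are credible candidates for follow-up. Rank the rest by adjusted p-value and effect size, then confirm the leaders by qPCR and protein measurement. Whether the regulation is direct, or changes adhesion itself, is for that follow-up to establish.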